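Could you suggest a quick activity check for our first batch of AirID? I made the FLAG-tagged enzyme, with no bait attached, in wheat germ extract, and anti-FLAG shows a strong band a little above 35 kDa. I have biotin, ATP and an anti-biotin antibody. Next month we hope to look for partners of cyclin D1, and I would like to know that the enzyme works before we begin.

The usual check is to add biotin and look for labelling at the enzyme's own size. That suits BioID and TurboID, but active unfused AirID gives no detectable band there, so you could discard a good batch. Give it another protein to label.

First, incubate your enzyme with biotin, ATP and an AviTag protein that is not already biotinylated and runs well away from 35 kDa. Include a no-enzyme reaction. An enzyme-dependent anti-biotin band at the substrate's size establishes catalysis, although ordinary BirA would also pass.

Next, test proximity labelling by mixing AirID–cyclin D1 with its partner CDK4 for one hour at 26 °C. Add 500 nM biotin and continue for three hours. Run controls with unfused AirID, a non-interacting protein and extract given no template. You want clear CDK4 labelling while the controls stay near background. The fusion may become labelled too, but score CDK4.

Evidence for the missing self-labelling is limited, and traces remain possible. You can check by locating AirID with anti-FLAG and inspecting that position on your first anti-biotin blot.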